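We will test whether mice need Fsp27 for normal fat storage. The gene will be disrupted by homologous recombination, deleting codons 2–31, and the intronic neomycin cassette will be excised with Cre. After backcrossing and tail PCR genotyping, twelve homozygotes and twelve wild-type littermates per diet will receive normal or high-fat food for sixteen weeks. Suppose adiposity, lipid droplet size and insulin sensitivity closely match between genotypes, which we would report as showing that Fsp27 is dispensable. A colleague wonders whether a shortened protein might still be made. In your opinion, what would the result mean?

Matching phenotypes on both diets would seem to make Fsp27 dispensable, but only if the allele is null. Deleting codons 2–31 preserves the start codon and removes exactly 90 bases, keeping the reading frame intact. With the cassette excised, transcription and splicing should also be normal. The mice will therefore probably make Fsp27 lacking just thirty of roughly 240 residues, retaining the CIDE-N domain and the C-terminal regions that target and enlarge lipid droplets.

Your colleague is right. The result would suggest that these thirty residues are unnecessary, and would not establish that the gene is. Immunoblot adipose tissue with a C-terminal antibody, and make a true null before testing dispensability.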